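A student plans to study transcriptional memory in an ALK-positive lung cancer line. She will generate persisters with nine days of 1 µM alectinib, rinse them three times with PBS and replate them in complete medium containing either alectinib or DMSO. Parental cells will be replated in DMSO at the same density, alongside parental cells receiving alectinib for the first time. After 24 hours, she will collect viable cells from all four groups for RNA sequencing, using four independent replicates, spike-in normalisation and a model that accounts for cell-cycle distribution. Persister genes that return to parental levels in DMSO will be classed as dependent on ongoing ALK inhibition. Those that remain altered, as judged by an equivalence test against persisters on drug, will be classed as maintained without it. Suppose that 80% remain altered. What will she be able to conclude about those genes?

The classification assumes that moving cells into DMSO ends ALK inhibition. Consider how much drug must leave for that to be true. Alectinib typically inhibits ALK in sensitive cells at tens of nanomolar or below, so 1 µM lies well up on the plateau of the response. Removing 90% of it might change signalling very little, and even a few per cent could remain active.

Three PBS rinses remove dissolved drug efficiently, so leftover medium is not the main worry. Alectinib is lipophilic, however, and the cells have had nine days to accumulate it in membranes and other compartments. Replating leaves the old plastic behind but carries that reservoir along. Serum-containing medium will draw drug out, although we cannot assume that it does so quickly enough.

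Now consider the clock. Within 24 hours, the drug must leave, signalling must recover, and existing transcripts must turn over. If ALK restarts late in that interval, a completely drug-dependent gene could still look unchanged at collection.

Do her controls resolve this? Spike-ins address global changes in RNA content, collecting viable cells limits signals from dying ones, and the model reduces confounding by cell cycle. The equivalence test prevents noisy data from being mistaken for sameness, but two groups that both remain inhibited could be truly equivalent. The newly treated parental cells show how the response begins, without showing how quickly it ends. Even the other 20% cannot prove clearance, since some genes may recover with only slight ALK activity.

She can therefore conclude only that these genes remain altered 24 hours after transfer to drug-free medium. We can be confident of that limit, although residual inhibition is a risk and real memory remains possible. To claim maintenance without inhibition, she should show that ALK phosphorylation recovers in the washed persisters, then collect RNA several days after that recovery. Genes still altered at that point would be credible candidates for transcriptional memory.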